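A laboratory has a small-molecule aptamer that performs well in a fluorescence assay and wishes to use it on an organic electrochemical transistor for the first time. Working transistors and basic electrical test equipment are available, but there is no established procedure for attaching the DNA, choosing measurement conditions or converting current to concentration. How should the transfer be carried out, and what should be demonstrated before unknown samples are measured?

Start by attaching the aptamer to a gold gate through a thiol, leaving the channel unmodified. First repeat the fluorescence assay with the linker-bearing sequence in the intended buffer. Binding must rearrange charge near the gate, so if the original assay relies on displacing a complementary strand, retain that arrangement.

Reduce the thiol DNA with a hundredfold excess of TCEP for an hour, desalt, and dilute to 1 µM in binding buffer. Fold it as in the original assay, incubate on freshly cleaned gold overnight in a humid box, then backfill with 1 mM mercaptohexanol for an hour and rinse. Confirm attachment by impedance on a spare electrode. Separate gates are convenient because they can be cleaned without harming the channel. Amine coupling suits carbon gates, while an aptamer hydrogel is worth considering for samples that foul surfaces.

For PEDOT:PSS, begin with a drain voltage of −0.2 V and sweep the gate from 0 to 0.5 V. Work near the highest transconductance that gives a stable baseline and low gate current. Keep the cell covered, and hold temperature, pH, magnesium and solvent content constant. If the response is weak, try 0.1 to 0.5 µM DNA during attachment, or lower the salt after checking that binding survives.

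Without strand displacement, a neutral target is detected through the aptamer's change of shape. In a hydrogel, temperature can erase or reverse that signal while binding persists, and the same may apply on gold. Try several temperatures from 18 to 37 °C before rejecting the aptamer, and establish the response's sign and calibration at the temperature of use.

Measure a blank and about eight concentrations spanning a hundredfold either side of the solution dissociation constant, allowing each to settle. Plot fractional current change against concentration, keeping its sign, and fit a binding or four-parameter logistic curve, using only its responsive region to read unknowns. If devices vary, divide the current change by transconductance to obtain an equivalent gate voltage shift.

Before measuring unknowns, show that buffer additions, scrambled DNA and likely interferents give little response. Establish drift, detection limit from at least ten blanks, and either regeneration or single-use reproducibility across three independent preparations. Finally, measure blinded spikes in the real matrix, aiming for 80 to 120% recovery and variation below 15%, and confirm several by an independent method.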